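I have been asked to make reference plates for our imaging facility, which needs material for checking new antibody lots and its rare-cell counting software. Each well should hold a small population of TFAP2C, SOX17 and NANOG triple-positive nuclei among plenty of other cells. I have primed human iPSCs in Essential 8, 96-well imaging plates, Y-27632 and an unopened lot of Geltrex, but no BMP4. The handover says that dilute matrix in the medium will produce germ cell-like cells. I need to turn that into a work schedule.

My habit would be to plate one day and start the matrix the next, when the Y-27632 comes out. That would ruin these plates. With a 24-hour wait I would get epiblast-like or amniotic cysts and no germ cell-like cells, and the facility might reject a good antibody for failing to stain cells that were never there. I need the matrix on within the first few hours, so that amnion-like cells develop alongside neighbours they can induce. This means my first overlay has to carry the inhibitor too.

I will use the Essential 8 version for 96-well plates.

1. On Monday at 08:30, I will coat wells with 1% Geltrex and leave them at 37°C for at least an hour.
2. At 10:30, I will dispense single cells at 35,000 cells/cm² in Essential 8 with 10 µM Y-27632, and incubate them.
3. At 13:00, 2.5 hours in, I will gently replace that with medium containing 4% (v/v) Geltrex, prepared cold, plus 10 µM Y-27632.
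4. On Tuesday at 10:30, I will apply a new overlay without the inhibitor, and do the same on Wednesday.
5. On Thursday, I will fix, stain all three markers with trusted antibodies, and count triple-positive nuclei as a share of all nuclei.

I expect small clusters amounting to a few percent, which suits a rare-cell test. I cannot certify a plate from irregular cyst shapes, or from SOX17 alone, since endoderm expresses it too. For negative wells, I will block BMP signalling with 500 nM LDN193189 over the first two days.

This Geltrex lot is untested, and the ideal delay is not firmly established. Before making a large batch, I will set overlays at 2, 12 and 24 hours beside my planned schedule and judge them by day 3 counts. If I see mostly uniform cysts, I will check my recorded times and Geltrex dilution first.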